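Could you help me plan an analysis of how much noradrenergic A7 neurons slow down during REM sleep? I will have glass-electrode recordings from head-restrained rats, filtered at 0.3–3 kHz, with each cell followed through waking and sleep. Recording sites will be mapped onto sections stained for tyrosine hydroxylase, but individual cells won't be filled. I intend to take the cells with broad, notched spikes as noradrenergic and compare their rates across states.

Change the selection first, because it determines whose sleep activity you measure. In rat A7, most putative noradrenergic cells lack the notch after the main peak that is familiar from the locus coeruleus, and their widths overlap those of ordinary spikes. Demanding a notch discards most candidates, while selecting on width mixes the classes. Their distinguishing feature is a trough that comes disproportionately late.

1. Hide the sleep firing rates from whoever classifies the cells.
2. Average each cell's identically filtered spikes, with the main peak pointing up.
3. From a consistently defined onset, measure D2, the time to the baseline crossing after the peak, and D3, the time to the following trough. Calculate D3/D2.
4. Confirm that ordinary spikes give about 1.5. These landmarks are inferred from convention, so revisit them and the filter if you get something else.
5. Plot histograms of D3 and D3/D2. Highlight cells that lie among tyrosine hydroxylase-positive neurons and fire regularly at about 1 Hz in waking. Use the ratio if it sets them apart better, and keep D3 if that does equally well.
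6. Look for a gap in the ratios near 1.7, the working cutoff for your electrodes and filter. That number has not been independently validated, so try cutting at your own gap. Don't split a histogram that has none. If neither measure separates the highlighted cells, select on histology and waking firing.
7. Call a cell above the cut putative noradrenergic, with or without a notch, only if it lies among the stained neurons, since some other neurons also have long spikes. Slow, regular waking discharge adds support.

The waveform pattern holds in rat A7 across waking and sleep whenever the cells fire, so one criterion serves for all states. Freeze the cell list, uncover the sleep data, and calculate each selected cell's change in rate from waking to REM sleep.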